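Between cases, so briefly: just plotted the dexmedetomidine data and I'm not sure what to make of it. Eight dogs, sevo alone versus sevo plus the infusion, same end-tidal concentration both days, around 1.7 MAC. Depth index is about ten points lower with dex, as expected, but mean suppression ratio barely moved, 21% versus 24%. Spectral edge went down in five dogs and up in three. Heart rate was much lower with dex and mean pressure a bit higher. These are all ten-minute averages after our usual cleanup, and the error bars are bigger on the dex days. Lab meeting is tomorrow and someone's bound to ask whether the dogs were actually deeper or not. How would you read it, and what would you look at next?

They were probably somewhat deeper with dex, but these averages don't establish it. At about 20% suppression, spectral edge is unreliable because it mostly reflects what's in the bursts, so the five to three split says little. The index is hard to read too, since dex can lower it by slowing the EEG or reducing muscle activity. The lower heart rate and higher pressure are expected alpha-2 effects and don't measure depth.

I'd check the cleanup first. Flatline rules can discard suppression, and amplitude limits can discard bursts. A cutoff on the monitor's artifact percentage may also remove the deepest minutes, since SedLine, at least, sometimes flags heavy suppression in motionless dogs. If more suppressed time was removed on dex days, that could shrink the difference and widen the error bars. Compare the percentage rejected per dog and day, then recalculate suppression ratio with only clear artifacts removed. Keep flagged stretches that are nearly flat with little muscle activity and good impedances. Look at a few unflagged raw traces too, since ECG pickup can make flat stretches count as activity.

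Next, plot each dog's paired values and minute-by-minute suppression, and get a confidence interval for the paired difference. That will show whether one or two dogs drive the spread. Check temperature, CO2 and time since starting dex in any outliers.

For tomorrow, I'd say: "Dex lowered the index by about ten points, with no clear change in suppression, and we're checking whether cleanup affected that." Settling depth would take a stimulus response test at a lower sevoflurane concentration.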